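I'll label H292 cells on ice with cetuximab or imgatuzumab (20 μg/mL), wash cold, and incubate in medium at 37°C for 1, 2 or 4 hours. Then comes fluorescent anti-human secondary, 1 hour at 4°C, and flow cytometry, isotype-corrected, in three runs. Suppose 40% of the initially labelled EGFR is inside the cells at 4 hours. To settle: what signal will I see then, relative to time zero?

Labelling on ice loads surface EGFR while endocytosis is arrested, and the wash removes free antibody. Receptor that arrives at the surface unlabelled during the chase therefore adds no signal. The secondary is applied to intact cells at 4°C, so it sees only the primary antibody still outside. Internalization will appear as a loss of fluorescence.

Could antibody falling off during the chase exaggerate that loss? Both antibodies bind with high affinity and can attach bivalently on an EGFR-rich surface, so dissociation over 4 hours should be minor beside 40% uptake. Recycling needs no separate correction, because the 40% describes what is inside at that moment, and anything that has returned is stained again. Dividing each antibody's signal by its own time-zero value cancels differences in secondary recognition, and isotype subtraction removes background.

With 40% of the labelled receptor inside, about 60% remains accessible. For either antibody, the isotype-corrected fluorescence at 4 hours should be about 60% of the time-zero value, seen as a leftward shift of the population.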